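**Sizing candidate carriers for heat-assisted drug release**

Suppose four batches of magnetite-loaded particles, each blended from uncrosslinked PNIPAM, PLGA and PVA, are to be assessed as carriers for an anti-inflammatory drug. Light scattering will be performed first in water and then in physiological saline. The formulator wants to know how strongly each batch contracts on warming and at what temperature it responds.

Measure contraction by heating directly from 25 to 60 °C, and state the rate attained; in water, about 13 °C/min is suitable. Gradual heating leaves these particles larger in water and can make a responsive carrier seem inert. Determine the response temperature separately, in 1 °C increments across 30–36 °C.

Hot saline causes hours of aggregation in free PNIPAM; whether PVA-stabilised carriers share this behaviour is unsettled. Read saline samples promptly at a constant delay, alongside a water control, and report medium and time since heating. Judge each batch's contraction from its jump.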